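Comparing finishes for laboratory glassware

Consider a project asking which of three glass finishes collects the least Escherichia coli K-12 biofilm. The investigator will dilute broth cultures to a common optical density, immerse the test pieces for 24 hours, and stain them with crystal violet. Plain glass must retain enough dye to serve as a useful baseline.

Equal inoculum density does not ensure equal biofilm. In Acinetobacter baumannii, unshaken starters give much heavier growth on glass than density-matched shaken ones, though E. coli needs its own test. Divide one culture into still and shaken 24-hour starters, bring both to OD600 0.05, and measure blank-subtracted staining on plain glass a day later. Run the comparison on three separate occasions. Choose the still starter if it reliably stains more, and the more repeatable starter if it does not. Prepare the inoculum that way for every finish and control.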